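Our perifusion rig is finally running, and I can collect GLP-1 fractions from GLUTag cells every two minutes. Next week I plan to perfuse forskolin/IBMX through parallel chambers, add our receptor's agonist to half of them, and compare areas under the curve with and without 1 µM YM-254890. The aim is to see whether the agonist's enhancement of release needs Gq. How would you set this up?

The usual first choice is forskolin/IBMX, but YM-254890 suppresses that response in GLUTag cells even at 100 nM, so a lower curve could falsely suggest Gq dependence. Perfuse 300 nM of the phorbol ester PMA instead, because YM spares the secretion it evokes. Confirm this under flow using agonist-free chambers with and without YM, and check that your agonist still enhances release. Then calculate 100 × (area with PMA and agonist / area with PMA alone − 1) separately for vehicle and YM. A reproducibly smaller enhancement with YM supports Gq involvement.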